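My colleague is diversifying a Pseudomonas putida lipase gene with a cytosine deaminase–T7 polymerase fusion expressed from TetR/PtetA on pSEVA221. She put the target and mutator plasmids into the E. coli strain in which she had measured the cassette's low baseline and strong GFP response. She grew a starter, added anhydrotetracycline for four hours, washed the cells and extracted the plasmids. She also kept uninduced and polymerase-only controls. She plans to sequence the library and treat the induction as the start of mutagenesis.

She should go ahead with sequencing and keep her planned starting point. Her comparison with the uninduced culture is the right way to measure what induction added.

That reasoning would be unsafe if she had transferred the mutator into P. putida. In an EM42-derived strain, this cassette can be almost fully active without inducer, despite the low copy number of pSEVA221. Mutations would then build up from transformation onward. The evidence for that behavior is limited, and other labs find Tet designs inducible in the species, so any future transfer would call for a GFP test of her exact construct with and without inducer, alongside empty vector.

Her cells, however, are E. coli, and they are the very strain in which she established that the cassette switches. The origin of the lipase gene has no bearing on repression of the mutator. She has no reason to replace the regulator or repeat its characterization. Her existing controls will account for ordinary background mutation, and she can proceed to screening the library.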